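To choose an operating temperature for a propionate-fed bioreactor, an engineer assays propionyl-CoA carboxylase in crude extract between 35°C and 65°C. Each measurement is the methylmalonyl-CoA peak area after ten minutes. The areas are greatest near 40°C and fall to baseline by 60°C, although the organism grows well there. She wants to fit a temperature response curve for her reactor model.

Each peak reflects synthesis at rate v minus hydrolysis with constant k. Product made at time s survives with probability exp(−k(t − s)). Integrating gives v(1 − exp(−kt))/k, approximately v/k when loss is fast. Heating can thus shrink the peak while synthesis accelerates, with no downstream enzyme involved.

The hydrolyzed share becomes methylmalonate, so seek that before fitting anything. Repeat each temperature with [¹³C]bicarbonate and measure [¹³C]methylmalonate by GC-MS after MTBSTFA derivatization, subtracting natural M+1 and no-ATP blanks. Fit rates only after calibrating recovery and adding surviving thioester and any downstream products.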